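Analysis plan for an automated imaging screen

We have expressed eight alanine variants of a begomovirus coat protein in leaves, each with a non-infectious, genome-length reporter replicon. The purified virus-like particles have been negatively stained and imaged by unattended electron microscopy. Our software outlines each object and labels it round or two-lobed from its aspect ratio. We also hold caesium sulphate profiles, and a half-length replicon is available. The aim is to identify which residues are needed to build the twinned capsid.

With genome-length DNA, two different objects have two lobes. A geminate consists of two fused shells, whereas a "double" consists of two distinct isometric shells, probably tethered by DNA. A variant that cannot build the geminate interface can still make abundant doubles, so aspect ratio could pass it as normal. Banding could too, because buoyant density mainly reflects the protein-to-DNA ratio. Our primary outcome will therefore rest on the junction.

1. We will run wild type in the same expression system at each DNA length, with replicons that express no coat protein. Handling will be identical, since doubles appear to separate easily.

2. The software will only locate particles. A scorer blind to sample identity will classify them, using criteria fixed on wild-type images. **A pair counts as geminate (G) only if a straight dividing line crosses its full width.** Two rounded outlines without that line count as a double (D). Isometric singles (I) and ambiguous objects will have their own tallies.

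3. We will report G/(G + D + I) and G/(G + D). Where none of n scored particles is geminate, we will give 3/n as the approximate 95% upper limit.

4. For unclear junctions, we will compare two-dimensional class averages with a known geminate structure. Three-dimensional confirmation may require cryo-EM, because elongated particles tend to lie flat in stain.

5. We will repeat the expression with half-length DNA. Obtaining only singles will suggest a defect, provided wild type makes geminates.

A variant giving only doubles and singles, beside a control with geminates, will be described as forming shells with a disrupted interface. Geminates at wild-type frequency will mean that the substitution is tolerated. Unscored objects will be called "paired particles".

This scoring scheme has not been validated, and the mutant evidence behind it is limited and qualitative, so we will check our calls against the class averages.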